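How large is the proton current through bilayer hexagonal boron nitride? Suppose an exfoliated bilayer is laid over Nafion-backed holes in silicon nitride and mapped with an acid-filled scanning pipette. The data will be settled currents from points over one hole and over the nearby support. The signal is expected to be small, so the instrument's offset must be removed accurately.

Most people would subtract the mean of all N supported pixels. Yet in exfoliated monolayers on such chips, some wrinkles carry proton current from holes across the support. If n pixels here each gained a current w that way, the mean would equal the offset plus nw/N, and the net signal would fall short by nw/N. Dropping wrinkles removes that term cheaply, so do it for the bilayer too. Trace them on an atomic force image taken after Nafion coating, including nearby holes, and subtract only the mean of flat supported pixels clear of wrinkles and rims.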